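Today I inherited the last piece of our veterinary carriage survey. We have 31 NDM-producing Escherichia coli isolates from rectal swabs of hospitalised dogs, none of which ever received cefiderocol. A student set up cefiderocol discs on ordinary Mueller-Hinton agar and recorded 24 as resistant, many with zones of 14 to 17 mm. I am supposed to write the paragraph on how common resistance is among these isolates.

Before writing, I have to establish whether those 24 are resistant at all. Metallo-β-lactamase-producing Enterobacterales can give small cefiderocol zones despite susceptible MICs, probably partly because uptake depends on available iron. Falling below the area of technical uncertainty doesn't settle it. I'll retest every resistant or uncertain isolate by iron-depleted broth microdilution, then divide the number above the current breakpoint, 2 mg/L, by 31. The evidence comes mainly from human Klebsiella, so I can't predict how many will switch. Listing each zone beside its MIC will show me.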